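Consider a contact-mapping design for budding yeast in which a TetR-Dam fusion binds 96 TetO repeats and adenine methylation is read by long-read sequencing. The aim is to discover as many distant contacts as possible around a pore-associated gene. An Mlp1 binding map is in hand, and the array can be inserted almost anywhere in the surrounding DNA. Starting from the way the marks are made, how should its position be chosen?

A region is marked when it is accessible and comes near the enzyme bound to the array. It follows that the data describe the array's encounters, whichever gene prompted the experiment.

Now divide the contacts into two counts. Let L be those within 30 kb on the same chromosome, and D those farther away or on other chromosomes. Flanking DNA is kept nearby by the chromosome itself, whereas distant DNA has to meet the array in the nucleus. A good L therefore cannot guarantee a large D.

With LacI-M.CviPI and 256 LacO repeats in budding yeast, the two counts do separate. D is several-fold to over tenfold lower within about 3 kb of a pore attachment than about 6–9 kb away, while L is fairly constant. The probable explanation is that a tethered viewpoint moves less and meets fewer loci. In that system, the obvious choice of inserting right beside the attached gene gives a short list.

The effect is not established for Dam on 96 TetO repeats, so the argument leads to a direct comparison.

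1. Locate the attachment from Mlp1 binding, and measure from each candidate insertion to the nearest peak in both directions.
2. Build one strain with the array within about 3 kb of the attachment, and another with it about 6–9 kb from the same attachment and no nearer to any other.
3. Match induction, sequencing depth and no-array controls, so that these cannot account for a difference.
4. Obtain L and D for both strains in replicate. Reproducibly higher D from the offset array, with similar L, shows that placement matters in this design.
5. Assign each list to its own insertion site, as the first premise requires. Additional offset contacts must not be reported as missed partners of the gene.

If the comparison shows that pattern, adopt the offset array for discovery.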